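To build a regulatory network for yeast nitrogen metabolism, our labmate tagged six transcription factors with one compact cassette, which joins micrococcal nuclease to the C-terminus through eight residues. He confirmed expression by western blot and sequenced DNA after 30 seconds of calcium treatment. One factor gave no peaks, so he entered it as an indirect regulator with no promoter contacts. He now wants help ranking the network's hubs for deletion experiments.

The ranking depends on that empty map, which cannot yet be read as an absence of binding. A western shows that the fusion exists, but a bound factor with such a short linker can still fail to cut. The probable reason is that its terminus is held too far from DNA.

Mark its connections as unknown. Rebuild the common cassette with about 33 mostly hydrophilic residues, placing eight vector residues, 3×FLAG and a few joining residues before the nuclease. Run old and new versions together for each factor. This comparison matters because the recommended length is a default drawn from few proteins, and the compact version need not offer better resolution anyway.

Keep the 30-second digestion, since longer incubation may add poor-motif peaks that require separate validation. Subtract equally normalized free nuclear nuclease, and look for roughly tenfold or greater enrichment at known sites over random regions. If the map stays blank, or he later wants orientation, consider whether the other terminus lies closer to DNA. Rank the hubs once the fusions work.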